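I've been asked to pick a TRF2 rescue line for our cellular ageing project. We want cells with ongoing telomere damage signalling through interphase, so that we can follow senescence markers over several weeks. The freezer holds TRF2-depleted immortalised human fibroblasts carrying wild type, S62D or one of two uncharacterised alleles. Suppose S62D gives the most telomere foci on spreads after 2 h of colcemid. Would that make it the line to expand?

Most people would rank the lines by those early spreads and take the highest, assuming the foci were carried in from interphase. With S62D that would mislead me. In this background, Ser62 mutants allow metaphase foci after 2 h while protecting telomeres in interphase. The metaphase damage is real, but I could spend weeks following a line that lacks the sustained signal we want.

I'll fix untreated coverslips of all four lines and count γH2AX foci overlapping telomeres in interphase nuclei. Depleted cells without a rescue construct go in too, so I can tell good protection from failed staining. The two uncharacterised alleles need this as much as S62D, since I don't know how their spreads relate to their nuclei.

In parallel I'll make 2 h and 24 h spreads with 100 ng/mL colcemid and log the two counts separately. Each mutant gets judged against wild-type rescue in the same assay. The line I expand will be one with a clear excess in untreated nuclei.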